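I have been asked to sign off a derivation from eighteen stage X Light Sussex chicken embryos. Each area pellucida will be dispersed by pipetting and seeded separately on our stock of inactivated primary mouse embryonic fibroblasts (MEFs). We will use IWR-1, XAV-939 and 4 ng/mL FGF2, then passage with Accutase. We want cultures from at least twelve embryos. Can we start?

The medium was chosen for chicken, but the supporting cells were chosen because we have them. Two cell types can share a job title without being substitutes, so an inherited choice needs evidence of its own.

For our MEFs, that evidence is unfavourable. Chicken blastoderm mostly differentiates on them in this medium, and adding both inhibitors doesn't rescue it. I would expect about two cultures, with the other embryos wasted.

I'll ask for STO mouse fibroblasts instead. Most embryos give colonies on those, though I couldn't have deduced that, and the reason isn't known. We should inactivate them with 10 µg/mL mitomycin C for two hours and pilot the batch on spare eggs. Both inhibitors stay, FGF2 stays at 4 ng/mL, and I'll schedule our assays within the few passages that these cultures last.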